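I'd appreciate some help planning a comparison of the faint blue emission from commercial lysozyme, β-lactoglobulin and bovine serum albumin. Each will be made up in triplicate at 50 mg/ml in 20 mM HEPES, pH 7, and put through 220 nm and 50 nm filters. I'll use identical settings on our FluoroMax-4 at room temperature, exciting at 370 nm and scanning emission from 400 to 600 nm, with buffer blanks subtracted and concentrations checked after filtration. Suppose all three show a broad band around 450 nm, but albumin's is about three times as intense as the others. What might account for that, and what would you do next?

The band is most likely real fluorescence, and albumin is probably brighter because it carries more trace fluorophores, either bound small molecules or residues modified by oxidation or glycation. I would next clean up the proteins and see how much emission stays with them.

Unmodified tryptophan, tyrosine and phenylalanine absorb almost nothing at 370 nm, so at 50 mg/ml a very minor component can dominate the signal. Albumin is a natural carrier of small hydrophobic compounds, which can remain bound through commercial purification and pass through your filters with it. It also accumulates chemical modifications during circulation and storage. Your solutions contain equal masses of protein, so albumin's greater size does not by itself explain the difference.

Concentrated protein does scatter more than buffer, but scatter is a poor explanation for this band. Elastic scatter lies at 370 nm, and its second-order peak is at 740 nm, beyond your scan. Any leakage would mainly give a tail falling away from 400 nm. The water Raman line is a comparatively narrow feature near 423 nm and is largely removed by the blank. None of these should produce a broad maximum at 450 nm in filtered solutions.

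Start by comparing your albumin with a charcoal-treated, fatty-acid-free preparation, ideally treating some of your own lot. Then run all three proteins through size-exclusion chromatography and remeasure the monomer fractions at matched concentrations, recording absorbance at 370 nm and excitation spectra as well. A fall in emission per milligram would point to removable ligands, contaminants or aggregates. If the signal persists, exchange the protein through denaturant and back into buffer to release tightly held ligands. Emission that survives this would favour covalent modifications, which you could then look for by mass spectrometry.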